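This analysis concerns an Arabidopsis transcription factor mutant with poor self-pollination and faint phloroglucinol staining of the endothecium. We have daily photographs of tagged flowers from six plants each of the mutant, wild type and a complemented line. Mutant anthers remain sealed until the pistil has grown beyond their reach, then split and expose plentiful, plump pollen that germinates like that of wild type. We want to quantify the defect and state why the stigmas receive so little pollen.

Rationale. We will analyze this as delayed dehiscence. That interpretation would be unsafe if it rested on staining and complementation alone, since weakly stained anthers sometimes open punctually and contain aborted grains. Our records show late opening directly, and the pollen is abundant and germinates, so abortion does not explain the shortage.

Outcome. For each flower, we will subtract the day of flower opening from the day its first anther splits. Photographs will be scored with genotypes concealed. Any flowers whose anthers never split will be reported as a separate proportion.

Comparison. We will average the intervals within each plant and compare genotypes by one-way analysis of variance, with plants as replicates. Differences from wild type will be given with 95% confidence intervals, noting that the photographs resolve timing only to about a day.

Reporting. We will attribute poor pollen delivery to late anther opening. The faint stain will be described as suggesting a change in lignin amount or composition, which is a candidate explanation for the delay.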